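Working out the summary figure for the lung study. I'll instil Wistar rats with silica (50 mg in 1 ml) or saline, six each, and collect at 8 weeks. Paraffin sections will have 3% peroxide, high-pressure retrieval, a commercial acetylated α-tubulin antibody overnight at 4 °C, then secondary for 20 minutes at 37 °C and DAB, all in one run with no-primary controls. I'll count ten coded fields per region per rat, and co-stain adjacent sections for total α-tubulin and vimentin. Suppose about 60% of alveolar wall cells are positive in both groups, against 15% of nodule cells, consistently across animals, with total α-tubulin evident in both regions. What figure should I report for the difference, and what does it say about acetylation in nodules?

Your comparison assumes that a cell with a given amount of acetylated tubulin is equally likely to score positive in either region. Dense, collagen-rich nodules could differ in fixation or antibody access, and a single staining run wouldn't cancel that. However, masking would have to hide about three quarters of the truly positive nodule cells. With thin sections, pressure retrieval and total α-tubulin evident in both regions, that is unlikely.

The antibody itself could also mislead, since no-primary controls don't test its specificity. But the usual antibodies against acetylated lysine 40 are well characterised, and a generally weak antibody wouldn't selectively miss nodules. Cross-reaction would have to supply most of the wall signal to create this contrast, and nothing here suggests that. Bronchiolar cilia provide a convenient internal positive control.

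The regions also contain different cells. Nodules are rich in macrophages and fibroblasts, whereas walls are largely epithelium and endothelium. This could account for much of the difference, so it limits the explanation you can offer, although the regional difference remains real. Vimentin will help locate the lesions, but it marks both macrophages and fibroblasts.

I would report about 45 percentage points fewer positive cells in nodules than in alveolar walls, 15% against 60%, or one quarter the proportion. Calculate the difference within each of the six silica rats and give the mean with its confidence interval. Show the saline walls, also at 60%, alongside it to demonstrate that the reduction is confined to nodules. You can reasonably say that nodule cells much less often contain detectable acetylated α-tubulin despite retaining α-tubulin, which supports lower acetylation there. Because you counted cells above a staining threshold, don't describe this as a 75% fall in acetylation per tubulin molecule, or as proof that previously positive cells became deacetylated.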